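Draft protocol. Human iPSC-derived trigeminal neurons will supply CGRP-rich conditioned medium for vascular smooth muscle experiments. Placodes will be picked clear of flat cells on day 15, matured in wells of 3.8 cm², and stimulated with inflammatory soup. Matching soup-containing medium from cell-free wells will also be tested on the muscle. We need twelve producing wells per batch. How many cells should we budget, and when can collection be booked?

Comments. Direct effects of soup on the muscle are already controlled by your cell-free medium.

Both estimates, though, assume that purified precursors will make the same product as they would in mixed culture. When neighbours help to determine a cell's fate, removing them can abolish that product, and scaling up will not compensate.

Here the picked placodes will lose CGRP, probably because the flat cells supply an unidentified signal that maintains it. You would wait about six weeks for medium containing little of the peptide, and might decide that the muscle is unresponsive. Budget instead for replating the entire culture, which gives soup-evoked release.

1. Allow 760,000 total cells per well, or about 9.1 million per batch, plus a margin for losses.
2. On day 15, dissociate placodes and flat cells together with Accutase.
3. Seed at 200,000 cells/cm² on Matrigel in maturation medium with 2 µM forskolin, including the same forskolin in the control medium.
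4. Book a 24-hour stimulation for day 55 or later, and confirm CGRP by ELISA before using the medium.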